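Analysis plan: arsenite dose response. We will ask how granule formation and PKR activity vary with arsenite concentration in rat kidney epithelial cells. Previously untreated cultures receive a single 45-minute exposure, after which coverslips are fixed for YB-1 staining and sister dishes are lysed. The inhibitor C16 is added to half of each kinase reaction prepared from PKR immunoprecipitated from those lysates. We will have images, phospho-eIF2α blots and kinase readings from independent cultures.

C16 complicates granule measurements when living cells encounter it. An hour's pretreatment at 5 μM can prevent most assembly without reducing eIF2α phosphorylation, even though arsenite signals chiefly through HRI. As with actinomycin D or recent recovery from arsenite, suppression accompanies movement of HuR and TIA-1 into the cytoplasm. Such designs call for measuring the nuclear to cytoplasmic HuR ratio.

Here, C16 enters only a reaction tube after lysis. The imaged cells have had neither an inhibitor nor an earlier stress, so the standard dose analysis applies and no relocation controls are needed.

For each cell, we will calculate total granule area × (mean granule YB-1 intensity − surrounding cytoplasmic intensity), keeping segmentation settings constant. We will average within each culture and plot those means against arsenite concentration, treating independent cultures as replicates. Phospho-eIF2α will be normalized to total eIF2α. Kinase readings with C16 will be subtracted from their paired uninhibited readings to give C16-sensitive activity. Differences in granule signal will be read directly as responses to arsenite dose.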